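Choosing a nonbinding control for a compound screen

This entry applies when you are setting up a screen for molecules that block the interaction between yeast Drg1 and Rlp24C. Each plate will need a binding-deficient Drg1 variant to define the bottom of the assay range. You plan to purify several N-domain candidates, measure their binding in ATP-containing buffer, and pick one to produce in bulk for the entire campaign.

1. Purify wild type and every candidate both without nucleotide and with 1 mM ADP throughout. ADP during purification changes Drg1 phenotypes, and an apparent nonbinder can regain binding.
2. Assay both preparations, because five minutes with 1 mM ATP does not make them equivalent.
3. Score candidates against identically prepared wild type, since ADP purification lowers that reference signal.
4. Record the purification condition with each result, so that bulk production reproduces it.
5. Choose a candidate that fails to bind in both conditions, and scale it up by the same protocol as the screen's wild type.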